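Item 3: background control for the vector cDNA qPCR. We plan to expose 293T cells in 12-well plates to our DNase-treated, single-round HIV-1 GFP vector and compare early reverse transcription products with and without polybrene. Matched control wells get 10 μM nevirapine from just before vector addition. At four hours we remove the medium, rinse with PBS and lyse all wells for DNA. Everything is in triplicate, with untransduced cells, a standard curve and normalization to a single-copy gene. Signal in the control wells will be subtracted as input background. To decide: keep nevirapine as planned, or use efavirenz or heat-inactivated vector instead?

Subtracting the control assumes that it contains all the input DNA and essentially no newly made cDNA. The input includes plasmid that survived DNase and any cDNA already inside the particles. Nevirapine wells should reproduce both, since binding and entry proceed normally. My doubt is whether they also contain fresh product.

Nevirapine is a reversible, allosteric inhibitor that slows polymerization. At 10 µM it blocks transduction well, because completing a genome takes many thousands of additions. An early amplicon, however, needs only minus-strand strong-stop DNA, under two hundred nucleotides long, and an intermittently inhibited enzyme has four hours to make that. There is a real risk that much of the supposed background would be true signal. If the same fraction escaped with and without polybrene, the ratio could survive subtraction, but the copy numbers would shrink and become noisier. Neither the standard curve nor untransduced cells would identify that leak.

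Heat-inactivated vector should stop synthesis, but heating also damages the envelope and particle, changing how much material sticks to or enters cells. Polybrene acts on that very attachment step, and one PBS rinse will leave bound particles behind. Heated vector could therefore misrepresent the background by a different amount in each arm, which is a worse flaw for this comparison.

Efavirenz keeps the particles and their uptake intact while inhibiting the enzyme far more potently, so it should suppress short products much better. I can't promise zero escape, but low micromolar concentrations give a far larger margin than the planned nevirapine dose. Toxicity should be slight over four hours at that level, and the single-copy gene corrects for modest differences in cell recovery. Residual plasmid needs no separate control, since it will be present equally in the drug wells and their partners.

I would replace nevirapine with efavirenz at about 5 µM, present from just before vector addition until harvest, and subtract from each polybrene condition its own matched efavirenz wells.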